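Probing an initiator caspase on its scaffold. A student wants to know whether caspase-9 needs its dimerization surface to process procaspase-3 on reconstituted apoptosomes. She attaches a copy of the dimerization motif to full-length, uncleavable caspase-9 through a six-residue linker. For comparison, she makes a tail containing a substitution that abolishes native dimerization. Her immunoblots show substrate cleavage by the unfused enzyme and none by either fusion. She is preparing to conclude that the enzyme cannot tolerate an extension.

That conclusion requires a control that cannot bind. A substitution within a homodimer alters both partners, whereas her altered tail meets a normal surface to which it is tethered. At effective concentration C and untethered dissociation constant K, the uncapped fraction is 1/(1 + C/K). Taking C as 10 mM for illustration, raising K from 10 µM to 1 mM frees only about a tenth of the enzyme. Nor must the apoptosome dislodge the tail, since conditions that favor partner binding may favor its mimic too.

She should scramble the motif, retaining its composition and linker while displacing the key contacts. She should then compare unfused, native-tail and scrambled proteins at equal concentrations with the same enzyme form, apoptosomes and buffer. Normal activity with the scramble establishes a specific block. If it inhibits, a second scramble and the bare linker distinguish accidental binding from fusion damage.

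Evidence for this explanation is narrow, and residual binding remains an inference. Even a specific block leaves the partner unidentified, because this surface also binds Apaf-1.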